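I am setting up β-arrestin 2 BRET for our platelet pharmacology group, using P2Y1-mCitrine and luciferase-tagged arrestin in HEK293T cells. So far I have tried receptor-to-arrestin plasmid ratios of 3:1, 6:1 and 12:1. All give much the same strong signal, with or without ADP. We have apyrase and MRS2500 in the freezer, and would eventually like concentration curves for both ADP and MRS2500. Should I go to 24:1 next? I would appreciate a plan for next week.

Go down, to ratios well below 1:1. Some P2Y1 is active without ligand, so the customary receptor excess can recruit arrestin in advance and erase the ADP response. Your three ratios probably all sit on that plateau.

1. Fix arrestin DNA at a low amount with reliable luminescence, such as 100 ng per well of a six-well plate. Add 1, 3, 10, 30, 100, 300 or 1,000 ng receptor DNA, and equalise total DNA with empty vector. Include a donor-only transfection. These amounts are only a starting screen, and their wide span matters most.

2. Split each transfection among vehicle, 10 µM ADP and 1–10 µM MRS2500, which acts as an inverse agonist. Read after 15 minutes.

3. Divide acceptor emission by donor emission. Net basal BRET is the vehicle ratio minus the donor-only ratio. ΔBRET is the ligand ratio minus the vehicle ratio.

4. Plot the baseline and both responses against receptor DNA. A high baseline with a clear MRS2500 drop and little ADP effect marks too much receptor for agonist work. With dilution, the drop should shrink while the ADP rise appears.

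5. Run ADP curves at the level with the largest reproducible positive ΔBRET, which is likely to be near the low end. Run MRS2500 curves at high expression, where there is plenty of basal recruitment to reverse.

6. Confirm that donor luminescence stays constant and that the baseline falls as receptor is reduced. Against the acceptor-to-donor expression ratio, specific association saturates, whereas a free acceptor control gives a weak, straight line.

7. Repeat the baseline with 0.2 U/mL apyrase to test for released nucleotide. Expect basal P2Y1 recruitment to persist, so apyrase cannot replace dilution. Persistence does not fully exclude local nucleotide release.

The evidence for this behaviour comes from tagged P2Y1 in one cell line, so titrate again whenever you change receptor, construct or cells.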